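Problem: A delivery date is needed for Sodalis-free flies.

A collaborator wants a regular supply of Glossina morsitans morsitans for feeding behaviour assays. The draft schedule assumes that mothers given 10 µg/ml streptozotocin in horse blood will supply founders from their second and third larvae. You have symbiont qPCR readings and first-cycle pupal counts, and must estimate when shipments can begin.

Action: Save all first-cycle pupae now and withdraw the schedule, because the later larvae are unlikely to arrive. Streptozotocin at 2.5–20 µg/ml causes ovarian atrophy, so budget for no more than one larva in each mother's lifetime. A reassuring Wigglesworthia reading does not change this forecast, as its density holds steady in damaged flies.

Restart with newly emerged flies on 0.5 µg/ml at every feed, roughly 48 hours apart. Mate females on day three or four and keep dosing during reproduction. For each cycle, divide larvae deposited by surviving females and compare with an untreated cage. Promise no date until second-cycle output is known.

Store pupae by cycle and test each cohort for Sodalis by qPCR and microaerophilic culture, also confirming that Wigglesworthia and Wolbachia remain. Estimate founders as pupae in cleared cohorts multiplied by the fraction emerging, minus flies used for testing. Allow time to intercross them without drug and verify their progeny before shipping. Experience with this regimen is limited to one colony, so base cage numbers on your own yield.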